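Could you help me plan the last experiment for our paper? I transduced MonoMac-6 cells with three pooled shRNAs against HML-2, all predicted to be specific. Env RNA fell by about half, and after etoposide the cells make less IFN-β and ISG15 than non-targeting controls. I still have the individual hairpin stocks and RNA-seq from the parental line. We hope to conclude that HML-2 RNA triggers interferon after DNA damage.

First find out whether HML-2 is the only family you lowered. Its double-stranded RNA may sustain interferon and NF-κB signaling that keeps other retroviral families transcribed, and those could supply much of the active RNA. Support for this is slim, but neither specificity predictions nor agreement between hairpins can exclude it.

Use your RNA-seq to choose about five other expressed families, including distant ones your hairpins don't match. HERV9NC, HERV4 and HERVK3 are sensible candidates in monocytes. Cluster each family's aligned copies and design primers in conserved regions, making sure they miss HML-2.

Run these alongside env for each hairpin individually, with and without etoposide, and include no-RT controls. Compute 2^(−ΔΔCt) against reference genes and non-targeting cells. A family is spared only if its confidence interval excludes a drop that would matter.

If all are spared, report specificity within that set. If some fall, write that targeting HML-2 reduced several families and dampened interferon. Then immunoprecipitate double-stranded RNA and quantify each affected family against input, using strand-specific reverse transcription to separate sense from antisense.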